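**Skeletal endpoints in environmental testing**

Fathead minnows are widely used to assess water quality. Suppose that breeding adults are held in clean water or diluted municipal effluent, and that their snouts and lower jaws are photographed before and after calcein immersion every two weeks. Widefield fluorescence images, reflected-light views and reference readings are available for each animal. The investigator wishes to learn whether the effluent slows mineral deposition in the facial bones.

Averaging over the face risks measuring epidermis. Breeding male minnows bear keratinized tubercles there, and estrogenic effluent can suppress them. In zebrafish, the dead caps of such tubercles take up calcein, go dark within a day on shedding, and stain again after 7–14 days. Fewer caps could therefore masquerade as slower mineralization, even after prestaining values are subtracted.

Align each animal's photographs and map its tubercles on every date, using reflected light to include unstained ones. Most importantly, exclude every position they ever occupy from the entire series, with a border wide enough to contain their glow. Place landmark-defined bone and background regions outside that border. Compute F = (mean bone − mean background) / mean reference, and take its rise across each immersion as uptake. Where tubercles cover the target bone, collect confocal stacks and mask the skin before projection.

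Neither the staining nor its timing should be assumed identical in minnows. Locate the dye in cryosections, follow tubercle brightness separately, and confirm any apparent skeletal effect with micro-CT or histology.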